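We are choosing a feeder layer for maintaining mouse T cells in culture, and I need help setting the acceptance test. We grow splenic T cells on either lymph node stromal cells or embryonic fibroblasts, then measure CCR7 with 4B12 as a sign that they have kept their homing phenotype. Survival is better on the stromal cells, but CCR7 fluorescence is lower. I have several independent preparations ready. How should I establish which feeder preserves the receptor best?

Your feeders may supply different amounts of chemokine, so a direct stain could rank them wrongly. Lymph node stroma can make CCL19, and CCR7 with CCL19 attached binds 4B12 poorly. Base the decision on staining with and without a brief acid strip. The supporting evidence is narrow and has not held up in every laboratory, which makes the first step essential.

1. Validate the wash. Incubate control T cells with CCL19 on ice and confirm that they lose signal. Expose loaded and unloaded cells to ice-cold 0.2 M acetic acid with 0.5 M NaCl for times spanning about 15–60 seconds. Adopt the earliest time that rescues loaded cells without reducing viability, lineage markers or unloaded cells' CCR7. If loading has no effect, you don't need the strip.

2. Harvest into cold medium. Don't rest the cells in the incubator, where ligand release and receptor recycling would happen together.

3. Make acid and mock aliquots from every preparation on both feeders, and give each a fluorescence-minus-one control.

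4. Apply the timed wash before antibodies. Stop it immediately with excess cold buffered medium, then wash twice.

5. Use one staining mix, including viability dye, for all samples. Stain cold if the signal allows.

6. Gate equivalent T-cell subsets and subtract background from each median to obtain S. Report S(mock), S(acid) and the rough masking index 1 − S(mock)/S(acid). Test whether the difference between feeders depends on washing.

Should the stromal cultures rise to the level of washed fibroblast cultures, their dimness probably reflects occupancy and gives you no reason to conclude that receptor was lost. Should the two meet because the fibroblast cultures drop, revisit the wash for damage. If the stromal cultures stay lower, look at permeabilized staining and mRNA. Ligand can also drive internalization, which stripping cannot undo, and synthesis may differ too.

To confirm the cause, assay CCL19 in medium from each feeder. Any claim about homing will need a separate functional test.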